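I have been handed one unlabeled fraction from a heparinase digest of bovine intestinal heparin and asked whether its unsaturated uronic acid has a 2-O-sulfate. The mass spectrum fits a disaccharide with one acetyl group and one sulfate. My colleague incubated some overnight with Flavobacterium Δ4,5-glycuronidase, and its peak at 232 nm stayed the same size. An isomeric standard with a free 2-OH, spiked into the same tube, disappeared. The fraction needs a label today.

Before I read survival as sulfation, I should ask whether anything else could have stopped the enzyme. The known trouble is with 3-O-sulfated tetrasaccharides, which often resist even when the terminal 2-position is free. For one of those, a digested standard would not reassure me. I would treat it with Δ4,5 2-O-sulfatase, look for a loss of 79.96 Da, and check whether the untagged compound has its absorbance maximum about 2 nm lower than a free 2-OH reference.

My fraction, though, is an ordinary monosulfated disaccharide. Common heparin disaccharides with a free 2-OH are good substrates for this glycuronidase, while their 2-O-sulfated counterparts are blocked. The tetrasaccharide problem does not apply. That leaves the routine question of whether the enzyme was working, and the loss of the spiked standard shows that it was active in this very mixture.

The usual reading holds, and I have no reason to add another digestion. I will label the fraction as 2-O-sulfated and file the mass spectrum with the traces taken before and after incubation.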